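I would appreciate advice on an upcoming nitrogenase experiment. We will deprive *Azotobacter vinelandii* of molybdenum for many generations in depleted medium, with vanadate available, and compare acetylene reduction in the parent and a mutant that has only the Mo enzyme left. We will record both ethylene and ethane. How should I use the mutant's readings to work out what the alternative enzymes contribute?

Your readings will reflect any nitrogenase activity in the cells, and removing the alternative enzymes does not silence these cultures. Starved of Mo with vanadate present, the mutant roughly equals its parent in ethylene and ethane. Neither subtraction nor ethane alone will reveal the alternative enzymes' share.

Measure the pair in your medium with no added Mo and with 1 µM Mo, including cell-free blanks. Should the depleted mutant show only background while the parent is active, use it as your negative control. Otherwise, report its activity separately and do not subtract it.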